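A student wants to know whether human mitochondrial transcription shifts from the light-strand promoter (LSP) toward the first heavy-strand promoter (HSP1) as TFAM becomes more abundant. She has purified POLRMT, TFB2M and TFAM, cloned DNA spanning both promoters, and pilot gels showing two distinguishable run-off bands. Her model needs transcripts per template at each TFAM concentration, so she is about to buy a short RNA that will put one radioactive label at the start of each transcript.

Use the +1 to +3 RNA trinucleotide, labeled on its 5′ phosphate, for both promoters.

**1. Why choose a primer made of three identical bases?**

At LSP it extends efficiently and specifically, whatever base pairing might suggest. The dinucleotide slips, or adds the +4 nucleotide prematurely and reaches a dead end. The +2 to +4 trimer seems better anchored but primes poorly. Inefficient priming would enter her model as low promoter activity. This ranking is qualitative and rests on LSP, although the recommended trimer also works at HSP1. Longer primers remain unvalidated.

**2. What must she establish before collecting numbers?**

Her templates should retain about 50 bp upstream of LSP, and about 115 bp upstream and at least 95 bp downstream of HSP1. Trimming HSP1 further understates its activation.

She should then offer the primer only the repeated nucleotide, looking for a ladder that would reveal slippage. In another tube, the +4 nucleotide alone should efficiently add one base. Because that product could be a dead end, she must also supply all four unlabeled NTPs and verify run-off lengths by denaturing PAGE.

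Starting with roughly 100 nM template and 1 µM each of POLRMT and TFB2M, she should raise the primer until yield levels off, keeping it in excess over product.

**3. How does she find out whether promoter preference shifts?**

She titrates TFAM through and beyond the likely optima, roughly 300 nM for LSP and 1 µM for HSP1 on a short template carrying both, since excess inhibits. She samples during linear accumulation, usually at 5–15 minutes, and retains unextended primer on the gel. For each band:

Transcripts per template = total primer concentration × (run-off counts ÷ total lane counts) ÷ template concentration.

This counts primed RNA only. An HSP1-to-LSP ratio that rises with TFAM supports the proposed shift.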